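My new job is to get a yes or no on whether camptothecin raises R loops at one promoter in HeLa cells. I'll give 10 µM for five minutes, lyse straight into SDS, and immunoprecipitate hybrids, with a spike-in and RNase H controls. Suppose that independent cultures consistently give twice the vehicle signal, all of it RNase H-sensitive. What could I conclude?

Antibody binding to double-stranded RNA wouldn't explain it, since RNase H would have spared that signal. I am relying on a delicate pairing lasting through extraction, though, and loosely held things get lost that way. The regulator YAP1 leaks out of nuclei during isolation and so looks less bound than it was.

My version would be SDS turning trapped topoisomerase I into permanent nicks, which probably let hybrids unwind. That may well happen here. But to mislead me on a yes-or-no question, it would have to hide the increase. It lowers the treated signal relative to vehicle, and I'm supposing a rise that shows anyway.

A 15-minute drug-free recovery would matter for interpreting a flat result or sizing the response. I'd need neither, so I'd keep the protocol and report that camptothecin raises R loops at this promoter.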